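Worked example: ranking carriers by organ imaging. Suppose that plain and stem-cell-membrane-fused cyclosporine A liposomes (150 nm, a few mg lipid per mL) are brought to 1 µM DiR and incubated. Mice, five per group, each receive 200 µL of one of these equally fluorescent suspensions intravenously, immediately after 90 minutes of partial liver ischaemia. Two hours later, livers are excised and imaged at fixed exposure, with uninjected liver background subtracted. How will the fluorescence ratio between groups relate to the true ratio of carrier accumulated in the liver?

We need each unit of carrier in the liver to give about the same light in both groups, so let's start with dye crowding. If DiR were self-quenched, membrane fusion or breakdown in the liver could brighten one carrier more than the other. A few mg of lipid per mL is roughly 4 mM, so 1 µM DiR gives one dye per 4,000 lipids, or 0.025 mol%. Substantial quenching needs something approaching the percent range. We are far below that, with little hidden fluorescence to release.

Next we ask whether the dye follows the carrier. We added it to finished vesicles without a clean-up, so some could remain as dim aggregates or later move to lipoproteins. But lipid is in enormous excess, and equal fluorescence from equal dye suggests similar incorporation. Once inserted, DiR's two long chains make exchange slow, and it tends to stay in cells that take it up. To create a false ranking, a large share would have to leave one formulation preferentially within two hours, and nothing here points to that.

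Finally, an unperfused liver contains blood. Suppose, roughly, that it holds a tenth of the blood volume and half the dose is still circulating. That contributes 5% of the dose, against perhaps 20 to 40% taken up. A true ratio of 40 to 20 would then read as about 45 to 25, or 1.8. This modest compression matters for a close comparison, and flushing the liver would reduce it. Tissue absorption also dims the signal, but both groups share the same organ, injury and dye, so it largely cancels.

We should expect the background-subtracted fluorescence ratio to approximate the true ratio of accumulated carrier and to rank the two correctly, given unsaturated images of the same lobes.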